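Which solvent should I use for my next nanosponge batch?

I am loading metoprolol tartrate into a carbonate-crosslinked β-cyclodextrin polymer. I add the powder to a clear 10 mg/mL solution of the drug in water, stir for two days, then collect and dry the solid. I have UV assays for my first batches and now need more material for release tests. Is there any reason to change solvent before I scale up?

Best answer: A nanosponge can take up only drug that has dissolved. That becomes a problem when a drug barely dissolves in water. In that case, soaking the polymer in a concentrated ethanol solution and filtering off the solid can give much higher loading, provided the polymer tolerates ethanol.

Your drug is already in a clear aqueous solution at 10 mg/mL, so there is no shortage to fix. Ethanol would tend to weaken binding in the cavities. Stay with water, keep your proportions and stirring time, and assay the larger batch as usual.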